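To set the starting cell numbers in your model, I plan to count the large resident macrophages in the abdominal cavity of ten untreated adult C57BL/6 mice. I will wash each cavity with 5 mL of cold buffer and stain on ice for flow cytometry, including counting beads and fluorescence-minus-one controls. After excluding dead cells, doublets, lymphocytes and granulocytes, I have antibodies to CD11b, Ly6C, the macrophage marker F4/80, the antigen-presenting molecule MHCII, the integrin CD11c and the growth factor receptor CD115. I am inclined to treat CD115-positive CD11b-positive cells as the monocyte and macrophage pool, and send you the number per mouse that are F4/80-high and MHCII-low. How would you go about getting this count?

Large resident peritoneal macrophages in untreated C57BL/6 mice are CD11b-high, CD115-positive, F4/80-high and MHCII-low, so the proposed definition fits. What I need to settle is whether any step would lose them or add other cells in numbers that matter to the model.

CD115 is the first possibility, because the receptor is shed or internalized when cells are warmed or stimulated, and a negative cell would fall out at the first gate. Here the mice are untreated, the wash is cold, staining is on ice and there is no enzymatic digestion. The conditions that remove the receptor are therefore absent, and I would expect it to hold up.

Contamination is next. Peritoneal B1 cells can express CD11b, and eosinophils express both CD11b and some F4/80, but lymphocytes and granulocytes are excluded and neither population should pass the CD115 gate. Small macrophages and monocyte-derived dendritic cells can pass it, but they are F4/80-low and MHCII-high, while incoming monocytes also lack high F4/80. Macrophage autofluorescence could blur a dim marker, yet F4/80 is very bright on these cells, and the fluorescence-minus-one controls contain the same autofluorescence.

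The beads differ from the cells in that they never have to be washed out of a mouse, so they cannot report cells left behind. That would matter during inflammation, when these macrophages clump and stick to the cavity lining. At rest they mostly float freely, and cold buffer limits adhesion, so the wash should sample them well. Fluid left in the cavity is handled by the usual conversion from concentration to total volume.

I would go ahead as planned, and I am confident that this will give a suitable starting value. Gate the CD115-positive CD11b-positive pool, take the F4/80-high MHCII-low cells, and use the beads to obtain their concentration in the original wash, scaled to the 5 mL injected. Send me the ten individual counts, which I expect to be on the order of a million cells per mouse.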